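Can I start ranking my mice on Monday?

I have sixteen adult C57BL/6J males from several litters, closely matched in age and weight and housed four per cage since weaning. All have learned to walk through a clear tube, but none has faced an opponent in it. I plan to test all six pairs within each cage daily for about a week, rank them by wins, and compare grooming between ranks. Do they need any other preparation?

Best answer: No, go ahead on Monday. Extra preparation matters when singly housed strangers meet only in the tube. Those brief contests probably offer too little territorial contact to establish a relationship, so winners can keep reversing all week. Your opponents have shared a cage since weaning. They have had ample time to form relationships for the tube to reveal, and they need no staged home-cage intrusions.

Run two round robins per cage each day for at least seven days, reversing the animals' order in the second. Rank by wins and plot Elo ratings to follow each male over time. Since even random wins yield a ranking, check that ranks persist and pairwise winners repeat more than in simulated coin-flip contests, where winners repeat half the time. Use a cage's ranks for the grooming comparison once they have held for at least four round robins. The top male will probably be the steadiest.

Tube results are mixed across laboratories, so let each cage's own record confirm that it has settled.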